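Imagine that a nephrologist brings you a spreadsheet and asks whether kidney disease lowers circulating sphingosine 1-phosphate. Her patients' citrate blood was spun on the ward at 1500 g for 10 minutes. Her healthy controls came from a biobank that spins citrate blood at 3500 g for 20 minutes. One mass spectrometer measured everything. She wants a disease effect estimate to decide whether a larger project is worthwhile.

You may want to compare the means and call any deficit conservative, reasoning that the ward left extra platelets behind. But processing alone could produce a deficit. The ward's spin, like others at 1000–2000 g for 10 minutes, can strip out the large platelet contribution. The biobank's, like others reaching 2000 g for 20 minutes, can put a little S1P back. Erythrocytes under compression may supply it, though nobody has proved that.

So begin with platelet counts on freshly prepared plasma from each site. We do not understand why, but laboratories achieve very different clearance. Only if both counts are low should you expect the ward's method to read somewhat lower, with 0.9 as a tentative guess at the ratio. For future collections, spin promptly at one setting, and clear persistent platelets from separated plasma with 15,000 g for 10 minutes before freezing.

Next, measure that ratio using the procedures that produced her samples. The pattern has thin support from healthy donors, and laboratories disagree, so include patients as well, especially those with anemia. Share each fresh draw between the two procedures and calculate exp(mean(ln(ward/biobank))), with its confidence interval, separately for each group.

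Then confirm that both datasets account equally for citrate's nominal 10% dilution, and that no serum slipped in. For methanol extracts, check for a co-eluting deuterated standard and calibrators made in fatty-acid-free albumin.

If apolipoprotein M is available, calculate its Spearman correlation with S1P. Controls should give about 0.6, and high readings with poor correlation suggest platelets or clots. Kidney patients may give only 0.2 without contamination. Neither figure reveals the hard-spin bias.

Now multiply the control mean by the healthy donors' factor and compare the patients with that, including the factor's uncertainty. If the deficit disappears, her spreadsheet does not yet demonstrate a disease effect.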